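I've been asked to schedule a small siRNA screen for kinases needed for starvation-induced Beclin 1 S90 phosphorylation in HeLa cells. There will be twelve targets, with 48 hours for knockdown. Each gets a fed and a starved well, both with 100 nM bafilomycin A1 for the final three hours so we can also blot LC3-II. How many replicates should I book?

Before counting, I notice that every well contains an active reagent that is there only for a readout. Such additions can displace the baseline, and replication merely measures the displaced value more precisely. I remember that a live actin reporter partly normalises a yeast shape mutant, probably through actin dynamics, and may thereby hide a supplement's benefit.

For me, bafilomycin would raise the denominator of every starved-to-fed ratio. That could narrow the window in which I detect knockdown effects, and a hit might belong to the drug response.

This dose induces S90 phosphorylation in fed cells within those three hours. N-acetylcysteine blocks it, so the cause is probably oxidative, and I can't assume it uses starvation's kinases. I'll budget four wells per target, adding both media without drug. First I'll pilot control siRNA on three separate days, normalising phospho-S90 to total Beclin 1. The drug-free starved-to-fed ratio and its scatter will set the replicate number, and drug-free lanes will decide the hits.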